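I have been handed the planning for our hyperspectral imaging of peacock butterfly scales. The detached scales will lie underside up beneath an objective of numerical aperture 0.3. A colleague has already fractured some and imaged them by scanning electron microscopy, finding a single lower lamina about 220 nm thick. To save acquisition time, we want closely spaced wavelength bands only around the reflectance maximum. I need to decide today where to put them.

My starting point is λ = 2nd·cosθ/(m + ½). With index n = 1.56, thickness d = 220 nm, order m = 1 and internal angle zero, I get 458 nm, or about 453 nm over our illumination cone.

If I center the bands there, I could miss the maximum. Real laminae tend to show peaks and troughs 40–80 nm redder than their sections predict, as if 20–25 nm thicker. My working prediction is therefore roughly 495–535 nm. Refining the microscopy won't close that gap, since a 5° tilt conceals about 1 nm and deducting the sputter coat moves the calculation further blue.

The cause is unknown, the figure rests mostly on one setup, and other labs' findings vary, so I need to check it on our camera. I'll begin with full 400–700 nm scans of scales spanning several thicknesses, then section them, fit one wavelength offset and test it on specimens I kept aside. Only then will I narrow the bands. Erratic offsets or a wrong spectral shape would send me back to the samples.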